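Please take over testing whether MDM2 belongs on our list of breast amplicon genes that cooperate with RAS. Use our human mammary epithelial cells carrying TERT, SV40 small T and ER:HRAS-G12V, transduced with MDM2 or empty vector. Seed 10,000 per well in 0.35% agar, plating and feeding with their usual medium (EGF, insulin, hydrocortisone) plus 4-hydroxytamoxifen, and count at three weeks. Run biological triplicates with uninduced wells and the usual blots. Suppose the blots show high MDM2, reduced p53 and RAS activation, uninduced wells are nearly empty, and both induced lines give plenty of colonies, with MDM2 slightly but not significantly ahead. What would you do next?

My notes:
The blots would tell me that MDM2 is expressed and acting on p53, and the empty uninduced wells that growth depends on RAS. What bothers me is the vector line. A cooperation assay assumes that RAS alone leaves the cells short of transformation, and here it already gives plenty of colonies.

Could the p53 pathway have been disabled beforehand? Small T acts through PP2A, and there is no large T to bind p53. A spontaneous defect is possible, but nothing stated points to one, so I wouldn't start there. Could three replicates simply be too few? Perhaps, but more would only sharpen a small difference on a high background. Crowding is also an unlikely explanation, since 10,000 cells is an ordinary inoculum, and seeding clumps would have appeared in uninduced wells too.

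That leaves the medium. Its recipe was designed to make mammary cells grow as well as possible on plastic. EGF and insulin feed receptor signalling, including PI3K and AKT, and so supply the sort of help a cooperating oncogene might otherwise provide. AKT also promotes the activity of endogenous MDM2. With small T already weakening the opposing phosphatase, every feed could be giving the vector cells much of the advantage I am trying to detect. The uninduced wells don't exclude this, because they only show that the supplements are insufficient without RAS. Hydrocortisone is a less direct suspect and can stay.

I would therefore leave MDM2 unclassified and repeat the agar assay with EGF and insulin omitted from both plating and feeding medium, keeping the same lines and induction. I'd run complete medium alongside, and include a low-supplement condition in case full withdrawal stops both lines growing. If vector colonies fall away while MDM2 colonies persist, it joins the list. If both decline together, I'll score it negative in these cells. I'm quite sure the first result cannot exclude cooperation, though much less sure that MDM2 will pass the more demanding test.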